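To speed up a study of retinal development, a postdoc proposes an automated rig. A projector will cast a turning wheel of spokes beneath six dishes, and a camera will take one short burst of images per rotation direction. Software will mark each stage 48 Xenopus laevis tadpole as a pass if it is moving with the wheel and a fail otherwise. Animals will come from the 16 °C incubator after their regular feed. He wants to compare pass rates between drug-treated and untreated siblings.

The main weakness is testing straight after a feed. Those who score pattern following by eye find that satiated tadpoles at this stage often do too little swimming to have a direction. A brief camera burst faces the same risk, and the software would file every resting animal as a visual failure. The meal may be what quiets them, or a momentary look may miss intermittent swimming, as the cause hasn't been pinned down.

The first thing to try is 24 hours without food. That is known to be workable at this stage and temperature with triangles on a monitor, so projected spokes call for a short check. I recommend this order of work.

1. Change the software to report clockwise, counterclockwise and other. Within other, keep motionless animals distinct from those colliding or crossing the center, and never treat stillness as loss of sight.
2. Divide an untreated clutch into a group fasted for 24 hours and a group that has just eaten.
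3. Load several 15 cm dishes per group, each with three to five tadpoles in clean 0.1× Marc's Modified Ringer's solution, and run them at the same hour.
4. Turn the pattern under the outer part of each dish at 18 degrees per second. Score after 15 minutes, reverse it, score after 15 more, and take the mean.
5. Tally the share of animals that swim, and separately the share of swimmers that follow the wheel.
6. Run blind animals to set the floor. With triangles, some two fifths of blind tadpoles move with the pattern, against some four fifths of sighted ones, and this rig needs its own figures.

Treated and untreated siblings must share one feeding history, or the drug comparison will also be a comparison of meals. Any animals bound for red-light avoidance training should stay on food before and during their sessions.

Provided that the fasted tadpoles stay healthy and swim at least as readily as the fed ones, he should write the 24-hour fast into the rig's protocol for every group and begin the drug comparison.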